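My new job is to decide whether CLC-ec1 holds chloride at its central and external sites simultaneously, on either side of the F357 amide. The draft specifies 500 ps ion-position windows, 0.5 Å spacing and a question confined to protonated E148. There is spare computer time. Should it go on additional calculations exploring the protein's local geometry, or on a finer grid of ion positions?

The gating glutamate's protonation would normally be my first worry, but the question fixes it.

What the draft leaves open is the state of the residues behind the binding groups. If one hops between conformations only rarely, neighboring windows effectively sample different molecules. Adding more equally short windows smooths the curve without ensuring that the mixture is right.

Here the slow hop is χ1 of F357, between about −160° and −70°. In simulations the first supports two bound ions and the second doesn't. With χ1 free, I could get a finely resolved map lacking the doubly occupied minimum, and wrongly answer no.

So the time goes to the protein, because this side chain governs chloride through its amide while pointing away from the pore. I'll keep the grid and run it twice, with χ1 held near each value by the weakest restraint that stops flips. Each set gets its own WHAM analysis and is labeled by rotamer. Afterwards I'll profile χ1 every 10° at 20 kcal/mol/rad² for empty, central-only, external-only and double occupancy. A central ion should favor −160°, while the empty and external-only states should favor −70°.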